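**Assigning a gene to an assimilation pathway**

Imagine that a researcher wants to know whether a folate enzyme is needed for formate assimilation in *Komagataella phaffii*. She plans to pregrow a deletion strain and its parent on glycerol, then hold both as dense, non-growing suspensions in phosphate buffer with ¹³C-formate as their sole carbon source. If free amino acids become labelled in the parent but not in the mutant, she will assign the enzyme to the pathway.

The inference depends on a clearly labelled parent, and prolonging the incubation works against this. Label in the free pools first accumulates and then dwindles, even with repeated feeding. This is established for glycerol-pregrown cells at OD600 25 in 0.1 M phosphate, last fed about 20 hours before a 72-hour harvest. A faded parent signal can obscure a real effect of the deletion.

Both strains should therefore be harvested at 24 hours. Replicates receive 30 mM sodium ¹³C-formate, and controls receive the unlabelled salt. An adequate feeding scheme, though not a proven optimum, is to assay formate and readjust it to 30 mM at 7, 17 and 22 hours.

Serine, glycine and aspartate are the compounds by which any later harvest must be judged. Methionine is unsuitable, since its enrichment endures while theirs falls.

Replication matters because labelling in a slowly growing mutant can be erratic even after one day. The researcher should assign the enzyme only if the 24-hour extracts consistently show label in the parent and its absence in the deletion strain.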